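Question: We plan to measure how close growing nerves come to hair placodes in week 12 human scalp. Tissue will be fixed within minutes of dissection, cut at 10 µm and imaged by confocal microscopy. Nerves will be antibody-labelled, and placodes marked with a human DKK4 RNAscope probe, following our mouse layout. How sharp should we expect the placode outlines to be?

Best answer: Most people would worry about degraded RNA, but such prompt fixation makes that unlikely.

I'd look harder at the landmark, which earned its reputation in another species. Two animals can build the same structure through the same pathway without expressing all the same target genes. Every distance you measure depends on one such gene, and you will probably have no outlines to measure from.

Although abundant in mouse placodes, DKK4 sits at background in uncultured human fetal skin, even when whole-skin RT-PCR gives a band. The evidence is limited and the reason unknown, since other WNT targets are expressed there.

Outline your placodes with EDAR, FGF20 or SHH. If you keep a DKK4 channel, validate it on human explants cultured for about 20 hours with 250 ng/mL WNT3A and 500 ng/mL RSPO2, beside a vehicle control. Expect weak signal from culture alone and much more with stimulation. If stimulated explants stain while native placodes stay blank, report DKK4 as below detection.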